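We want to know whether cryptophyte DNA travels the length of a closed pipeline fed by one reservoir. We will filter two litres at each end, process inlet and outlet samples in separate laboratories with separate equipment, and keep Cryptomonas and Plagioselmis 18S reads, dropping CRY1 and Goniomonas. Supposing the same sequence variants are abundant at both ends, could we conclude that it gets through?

Best answer: Most people would suspect carryover between samples, but yours never share equipment or a laboratory.

A subtler issue is that a selection rule can admit more kinds of cell than intended. Immunologists meet this when a genetic label used to count innate lymphoid cells also picks up T cells. Your rule apparently admits cryptophytes without chloroplasts, so it could overstate the algae, and a curve of phototrophs would need cells scored for plastids.

Your question, however, concerns transport. A sequence that enters and leaves the pipe has made the journey whether its owner photosynthesises or eats bacteria. So yes, match the variants as planned, and report that the reservoir's cryptophyte DNA reaches the outlet.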